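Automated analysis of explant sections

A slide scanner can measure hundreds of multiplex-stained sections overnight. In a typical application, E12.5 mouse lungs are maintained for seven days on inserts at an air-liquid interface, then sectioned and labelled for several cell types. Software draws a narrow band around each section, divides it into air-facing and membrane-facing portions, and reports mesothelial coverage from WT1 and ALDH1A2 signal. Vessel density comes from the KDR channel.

All three channels can mislead, because these markers may lose their native patterns during culture alone. Software then reports defects in normal tissue, including along the air-facing edge.

Before batch analysis, inspect independent day-seven controls stained alongside uncultured E14.5 lung. Enable only channels that reproducibly mark the expected structures in the explants. EMCN, ACTA2, TAGLN and POSTN are the likeliest candidates, although supporting evidence is limited. Unless a mesothelial marker passes, disable the coverage calculation and output "not assessable". Revise any rule that flags blinded controls as defective.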